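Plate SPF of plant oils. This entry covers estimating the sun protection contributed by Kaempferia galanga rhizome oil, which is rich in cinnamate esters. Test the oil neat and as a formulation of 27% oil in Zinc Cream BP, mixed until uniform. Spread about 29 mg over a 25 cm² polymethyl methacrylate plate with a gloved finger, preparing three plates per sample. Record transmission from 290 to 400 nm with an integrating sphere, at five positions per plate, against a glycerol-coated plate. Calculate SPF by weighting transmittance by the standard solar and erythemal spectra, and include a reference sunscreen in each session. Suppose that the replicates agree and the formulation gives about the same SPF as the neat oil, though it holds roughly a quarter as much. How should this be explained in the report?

The tempting explanation is that the cream makes the oil about four times as effective. If that were wrong, agreeing replicates and a correct reference sunscreen would not reveal it, since they check only the spreading and the instrument. The glycerol blank corrects for the plate, leaving any absorption by the carrier credited to the oil.

A carrier made mainly of a surfactant such as Tween 80 would contribute little in so thin a film. Zinc Cream BP, however, contains 32% zinc oxide, so the mixture contains about 23%, comparable to a mineral sunscreen. At roughly 1.2 mg/cm², the plate carries about 0.27 mg/cm² of zinc oxide beside 0.31 mg/cm² of oil. Even coarse pharmaceutical zinc oxide should give an SPF of several at that loading, and stacked attenuation roughly multiplies, so this could readily make up for the missing oil.

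SPF also need not be proportional to oil content. Cinnamates absorb mainly UVB, so the neat oil's SPF can level off as transmitted UVA becomes limiting, or as light passes through thin patches. Zinc oxide covers much of that UVA gap, which should appear as absorption extending to about 370–380 nm.

The report should attribute the formulation's SPF to zinc oxide and oil together, with the zinc oxide probably compensating for the dilution, and should claim no enhancement of the oil. Its contribution requires comparison with the same cream containing 27% of a UV-transparent oil, ideally alongside 27% rhizome oil in a zinc-free base.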